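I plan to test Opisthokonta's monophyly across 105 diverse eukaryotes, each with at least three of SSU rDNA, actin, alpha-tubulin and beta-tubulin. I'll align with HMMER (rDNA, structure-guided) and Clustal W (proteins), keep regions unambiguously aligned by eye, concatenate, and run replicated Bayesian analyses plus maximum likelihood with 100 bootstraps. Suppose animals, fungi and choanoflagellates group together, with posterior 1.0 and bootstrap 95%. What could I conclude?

My first question is whether trimming by eye could have manufactured this group. Another person would keep somewhat different columns, and bootstrapping the final alignment does not capture that uncertainty. But actin and the tubulins are highly conserved and align with little ambiguity, so the disputed positions will mostly border the variable regions of the rDNA. To overturn the result, those marginal positions would have to carry most of the signal for a branch with 95% bootstrap support. I would expect a stricter or looser mask to move the support somewhat and rearrange weak nodes, while leaving this grouping intact.

I also wonder about systematic error, since both methods use the same data and could share a long-branch artefact, particularly with fast-evolving fungal tubulins. That would more likely pull fungi towards unrelated fast lineages than unite them with animals and choanoflagellates. Sampling 105 diverse taxa helps break up long branches, and requiring three of the four markers limits missing data. The grouping also agrees with independent characters, including the single posterior flagellum of motile cells and the characteristic insertion in EF-1 alpha, so an artefact is an unlikely explanation. Posteriors can be overconfident in concatenated analyses, but here the more conservative bootstrap agrees.

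I would conclude that these four genes strongly support the monophyly of Opisthokonta as sampled: the animals, fungi and choanoflagellates share a common ancestor to the exclusion of the other eukaryotes in the tree, on the usual assumption that the root lies outside the group. I would report both support values and supply the alignment and mask. That node alone does not settle the branching order within Opisthokonta, its sister group or the membership of unsampled lineages.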